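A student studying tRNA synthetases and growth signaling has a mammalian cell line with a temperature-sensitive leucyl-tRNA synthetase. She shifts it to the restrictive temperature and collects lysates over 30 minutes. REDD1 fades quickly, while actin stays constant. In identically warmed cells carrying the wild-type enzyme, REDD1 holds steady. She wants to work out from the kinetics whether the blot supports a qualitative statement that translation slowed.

Most people would read the fading band as reduced synthesis, and here that is appropriate. Abundance P follows dP/dt = s − kP, where s is the synthesis rate and k the degradation constant. At steady state, P = s/k. Over days of synthetase depletion, both terms can adapt, so normal abundance can conceal severe inhibition. Her experiment lasts only 30 minutes, which excludes that slow adaptation. With k roughly constant and synthesis blocked, P(t) = P(0)exp(−kt), so short-lived REDD1 disappears while stable actin persists. She can report the blot as supporting acute inhibition.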